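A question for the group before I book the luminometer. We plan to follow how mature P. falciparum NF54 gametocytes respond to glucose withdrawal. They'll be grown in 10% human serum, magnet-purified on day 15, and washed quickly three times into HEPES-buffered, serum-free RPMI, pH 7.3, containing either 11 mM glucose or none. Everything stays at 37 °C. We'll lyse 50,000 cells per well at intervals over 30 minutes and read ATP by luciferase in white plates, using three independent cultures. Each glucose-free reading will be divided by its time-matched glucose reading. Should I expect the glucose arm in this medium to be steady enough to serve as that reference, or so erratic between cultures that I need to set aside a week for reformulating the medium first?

The main reason to doubt the reference arm is the abrupt removal of serum. However, the serum requirement comes from culturing gametocytes over many days, when they need lipids for growth and development. These cells are already mature and must hold their ATP for only 30 minutes. RPMI with 11 mM glucose still supplies fuel, salts and amino acids, and short incubations without serum are routine in parasite physiology.

Unintended activation would matter more, because mature gametocytes, unlike asexual stages, can begin gametogenesis within minutes. The triggers are a temperature drop together with xanthurenic acid or a rise in pH toward 8. Here everything stays at 37 °C, and HEPES at pH 7.3 limits alkaline drift outside the incubator, so the design already guards against this. Fuel exhaustion is also implausible, since 50,000 cells in an ordinary well volume will barely affect that much glucose in half an hour.

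Cultures may well differ in sex ratio, viability and ATP per cell. Those differences mainly shift the absolute signal, and dividing by a matched reading from the same culture removes that scaling, along with any shared proportional drift after washing. The ratio would become erratic if the denominator approached background, but 50,000 gametocytes should be comfortably detectable by luciferase in white plates. Magnetic purification also removes most uninfected erythrocytes, which would otherwise contribute their own ATP.

Mature gametocytes rely more on mitochondrial metabolism than asexual parasites do, and RPMI normally contains glutamine, so ATP might fall more slowly after withdrawal than asexual behavior would suggest. That bears on the size of the response being measured and gives no reason to expect an unstable control.

The glucose arm is therefore very likely to be steady enough, with different absolute levels between cultures but little change within each time course. Book the luminometer and use the medium as planned, without reserving a week for reformulation.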